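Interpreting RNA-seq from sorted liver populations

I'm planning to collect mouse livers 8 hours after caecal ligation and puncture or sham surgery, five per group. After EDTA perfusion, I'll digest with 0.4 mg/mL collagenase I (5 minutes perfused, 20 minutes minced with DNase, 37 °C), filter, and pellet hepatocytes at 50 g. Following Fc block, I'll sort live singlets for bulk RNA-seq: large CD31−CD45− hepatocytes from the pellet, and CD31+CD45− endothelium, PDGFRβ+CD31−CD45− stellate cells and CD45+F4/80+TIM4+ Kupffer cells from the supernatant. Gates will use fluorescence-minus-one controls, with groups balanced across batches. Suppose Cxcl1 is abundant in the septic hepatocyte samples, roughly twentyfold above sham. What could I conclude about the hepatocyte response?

The detail that stands out is the 25 minutes of digestion at 37 °C. Cxcl1 is a rapidly induced stress and inflammatory gene, and warm collagenase treatment can switch it on alongside Fos, Jun and Egr1. Some of the signal in every sample may therefore arise during isolation.

However, sham livers undergo the same digestion, balanced across batches. A shared addition of transcripts would raise the baseline and tend to shrink the fold change. To manufacture a twentyfold difference, digestion would have to act far more strongly on septic cells while the preceding eight hours of sepsis did little. That is implausible, since IL-1, TNF and bacterial products are strong Cxcl1 inducers and hepatocytes respond readily to such inflammation.

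The cell assignment is also sound. Low-speed pelleting followed by sorting large CD31−CD45− singlets leaves few other cells, and hepatocytes contain much more RNA per cell than those neighbours, so trace carry-over is unlikely to account for an abundant transcript.

You could conclude that hepatocytes strongly upregulate Cxcl1 mRNA by 8 hours of polymicrobial sepsis, beyond the response to surgery alone, assuming the increase is consistent across your five mice per group. Report it as about twentyfold, or a log2 fold change of about 4.3, with its confidence interval and adjusted P value. This makes hepatocytes a likely source of the neutrophil chemoattractant CXCL1. Measuring secretion and deleting the gene in hepatocytes would be the next steps for establishing their contribution to neutrophil recruitment.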